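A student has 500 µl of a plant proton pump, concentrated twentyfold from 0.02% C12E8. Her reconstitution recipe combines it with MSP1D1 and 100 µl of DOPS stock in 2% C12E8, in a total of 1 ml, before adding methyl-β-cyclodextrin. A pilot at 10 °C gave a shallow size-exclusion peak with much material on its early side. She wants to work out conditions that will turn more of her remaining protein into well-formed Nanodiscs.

Start with what the trace represents. Uniform discs elute together, whereas larger, irregular assemblies elute earlier and spread the signal. A shallow, early peak therefore suggests poor assembly.

Two processes shape those particles: detergent leaves, and lipids redistribute among scaffolds. Cyclodextrin makes the first fast. The second slows on cooling, even though DOPS stays fluid below 0 °C. This mismatch is the likely, though unproven, reason that cold assembly suffers. It follows that the mixture should already be warm when cyclodextrin arrives. At 30 °C, disc formation levels off in roughly ten minutes, so the exposure can be brief. Long, cool incubation offers no advantage, while 40 °C adds little except risk to the pump.

The dose follows from a detergent balance. Retained micelles bring the protein solution to about 0.4%, so the mixture contains (0.5 × 0.4 + 0.1 × 2)/1 = 0.4% C12E8. Multiplying by 18.6 gives 7.4 mM. She needs 7.4 µmol of cyclodextrin, since the target is one mole per mole and a surplus can extract lipid.

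These considerations give the procedure.

1. Combine the components without glycerol, starting near eight scaffolds per pump and approaching sixteen if detergent reaches 0.5–1%.
2. Choose the lipid amount in 100 µl trials starting from zero, because copurified lipid may suffice. Adjust the cyclodextrin accordingly.
3. Equilibrate at 30 °C for 5 minutes.
4. Deliver the whole cyclodextrin dose and mix immediately.
5. Maintain 30 °C for 10 minutes in trials or 15 minutes at full scale.
6. Clear at 100,000 × g for 20 minutes at 4 °C, then separate on a cold, detergent-free column.
7. Compare 280 nm peak shapes, and verify that pump and scaffold emerge together before empty discs.

How much loaded discs suffer from cold has not been measured, so she should compare against her pilot. She should also resolubilise an aliquot with detergent and substrate. If turnover per pump is below its original value, she should seek the lowest temperature that preserves both activity and a sharp peak.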